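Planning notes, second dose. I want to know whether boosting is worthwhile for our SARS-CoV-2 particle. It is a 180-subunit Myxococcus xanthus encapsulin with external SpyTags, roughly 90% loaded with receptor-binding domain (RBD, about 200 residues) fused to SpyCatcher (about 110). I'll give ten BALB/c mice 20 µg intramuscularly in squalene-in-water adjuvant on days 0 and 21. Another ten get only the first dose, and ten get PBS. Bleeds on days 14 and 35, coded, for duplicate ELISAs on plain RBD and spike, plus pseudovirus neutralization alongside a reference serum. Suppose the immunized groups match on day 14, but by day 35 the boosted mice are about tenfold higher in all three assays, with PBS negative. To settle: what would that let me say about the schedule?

The comparison rests on two groups that start out alike and are bled on the same day. Any continued rise after priming is captured by the single-dose group, so a gap on day 35 can be assigned to the second injection.

One concern is that encapsulin and SpyCatcher could draw the response away from RBD. Taking roughly 35 kDa per cage subunit and 35 kDa per fusion, RBD is about a third of the protein, or 6 to 7 µg per dose, against 13 to 14 µg of carrier. Anti-carrier antibodies are therefore expected. However, about 160 RBDs sit outermost on each particle, and carrier peptides also supply T-cell help to RBD-specific B cells. To defeat boosting, competition or faster clearance would have to cancel most of the RBD recall response. A tenfold gain shows that this has not happened, and anti-carrier antibodies cannot account for signal on plain RBD, on spike and in neutralization.

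Timing matters more for the scope of the claim. Day 35 is two weeks after the boost, near the likely peak, but five weeks after the single dose. Mouse IgG has a half-life of roughly a week, so the contribution from short-lived plasmablasts could fall severalfold over the following month or two. The early advantage is real, although its lasting size may be smaller.

The result would show that a second 20 µg dose on day 21 raises RBD-binding, spike-binding and pseudovirus-neutralizing antibody about tenfold at day 35, compared with one dose, in BALB/c mice with this adjuvant. By that measure, boosting is worthwhile and the two-dose schedule should be carried forward. It would not establish that 21 days is the best interval, that two doses beat a single 40 µg dose, or that protection improves. A further bleed at about three months would address durability.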